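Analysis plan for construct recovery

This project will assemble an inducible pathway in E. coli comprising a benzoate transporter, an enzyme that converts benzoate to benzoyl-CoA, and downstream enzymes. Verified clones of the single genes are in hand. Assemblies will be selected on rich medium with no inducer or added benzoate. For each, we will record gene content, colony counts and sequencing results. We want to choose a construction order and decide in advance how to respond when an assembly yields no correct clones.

Recovered clones represent only those plasmids that cells could tolerate, and uninduced cells on rich medium can still import and activate trace acids. Without a consuming reaction, this probably sequesters their small CoA pool. We will therefore not assume that the shortest construct is the easiest, or that missing clones mean failed assembly.

Our primary classification will be whether each plasmid, including intermediates, combines transport and activation without CoA release. Any that does will receive a consumer on the same backbone, at or before the joining step. We will prefer downstream enzymes whose cosubstrates the host makes, and accept slow ones because the flux should be tiny.

Repeated failure without a consumer will trigger redesign instead of expanded sequencing. No colony target will be calculated, since the supporting evidence is only qualitative.

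Clones will count as successful once they show thioester formation and uptake. Uptake will be judged from growth relative to a transporter-free control across benzoate concentrations, with and without induction.

Because the mechanism is unconfirmed, a secondary analysis will compare recovery of the consumer-free construct on defined and rich media.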